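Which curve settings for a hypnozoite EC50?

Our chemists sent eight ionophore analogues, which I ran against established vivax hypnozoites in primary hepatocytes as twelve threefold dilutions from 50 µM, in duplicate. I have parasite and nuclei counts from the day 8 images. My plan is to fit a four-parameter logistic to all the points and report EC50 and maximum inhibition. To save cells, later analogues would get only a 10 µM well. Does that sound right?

Overlay the nuclei on each curve before fitting. These curves are often bell-shaped: hypnozoites disappear at moderate doses, then persist at doses that hurt the hepatocytes. The likely reason is that an injured host cannot clear damaged parasites. A logistic forced through those points understates maximum inhibition and shifts the EC50.

Find the concentration giving 20% nuclei loss and report it as CC20, or as a bound if never reached. Drop points from the fit only when they show both toxicity and rebound, and draw them as open symbols. Call an analogue selective only if it reproducibly inhibits where nuclei are unaffected.

Your 10 µM shortcut is the bigger risk. An ionophore that works at tens of nanomolar but is toxic at a few micromolar could look inactive there. Add a lower dose, and rerun anything losing around 20% of nuclei or more at 1 and 0.1 µM, even with zero inhibition.

The evidence is limited to one platform. If your curves turn over while nuclei hold steady, suspect precipitation, dispensing or segmentation.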